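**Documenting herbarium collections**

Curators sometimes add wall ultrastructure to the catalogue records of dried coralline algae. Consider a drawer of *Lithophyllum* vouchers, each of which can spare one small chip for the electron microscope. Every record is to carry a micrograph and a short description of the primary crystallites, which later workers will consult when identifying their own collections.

Take a chip that includes hypothallus, either the layer that grew against the rock or secondary growth across a buried conceptacle. Photograph the outermost walls between these filaments, where rhomboidal plates are most regular, and name the tissue in the caption. A surface flake is easier to remove, but may contain only perithallus and epithallus. Their crystallites commonly appear irregular, so a plate-bearing voucher could be catalogued as granular.

This guidance has slender support, and experience varies between laboratories. Verify it on a DNA-identified duplicate before chipping valuable material.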